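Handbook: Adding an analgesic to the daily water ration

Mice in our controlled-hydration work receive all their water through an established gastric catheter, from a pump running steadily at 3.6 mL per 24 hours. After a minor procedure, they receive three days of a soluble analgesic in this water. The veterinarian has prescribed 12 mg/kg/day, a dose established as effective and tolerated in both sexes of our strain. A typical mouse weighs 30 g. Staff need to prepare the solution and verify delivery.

1. Set the concentration from the daily dose. Concentration in mg/mL equals dose × body weight ÷ daily volume, so a typical mouse needs 12 × 0.030 ÷ 3.6 = 0.10 mg/mL. This usual calculation is sufficient here. It falls short when mice drink for themselves, mainly at night, and the drug clears quickly during the day. Bottle-fed meloxicam is such a case, since its 2.3-hour half-life leaves 0.5^(12 ÷ 2.3), or about 3%, after twelve hours without intake. Our pump supplies 0.15 mL every hour, so there is no daytime pause to bridge.

2. Prepare each reservoir for the individual animal. For a 30 g mouse, dissolve 1 mg in a final volume of 10 mL. The flow is fixed, so differences in body weight must be met by changing the concentration. Replace the solution within its stated shelf life to preserve its strength.

3. Give the prescribed cover for the procedure and early recovery. Steady delivery takes several half-lives to reach a plateau, and any plain water in the tubing delays the start.

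4. Weigh the reservoir at the same time each day. It should lose about 3.6 g. Multiply the volume delivered by the concentration and divide by body weight to record the dose. With even flow, this total also describes the hourly supply, so extra morning and evening blood samples are unnecessary.

5. Inspect the line and pump at each welfare check. A leak can empty the reservoir without dosing the mouse, and a blockage withholds both water and medication.

6. Record weight and pain scores as usual, and report deterioration promptly, because individuals may need additional relief.

7. Keep to the prescribed drug, dose and duration. Even delivery does not make a substitute safe. In particular, meloxicam at 20 mg/kg/day for five days can cause intestinal damage and severe illness, especially in females.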